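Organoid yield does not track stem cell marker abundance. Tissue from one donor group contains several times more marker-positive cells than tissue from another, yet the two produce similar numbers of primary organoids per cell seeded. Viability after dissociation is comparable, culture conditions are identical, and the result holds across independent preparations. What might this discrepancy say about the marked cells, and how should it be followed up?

The extra marked cells probably aren't extra functional stem cells under these conditions. The marker may also label committed progenitors or differentiated cells. Alternatively, they are true stem cells that are quiescent, need signals the medium lacks, or are held back by supplements optimized for the other group, as neonatal mouse pituitary cells can be in adult medium.

I would sort positive and negative cells from both groups and plate them at limiting dilution, roughly 10 to 3,000 per well, with at least three donors each. Lower efficiency per positive cell confirms a functional difference in that medium. Equal efficiency points to crowding, inhibitory neighbours or marker-negative founders in the original assay. Check marker frequency after dissociation too, since selective loss could erase the starting difference.

Then co-stain for proliferation and lineage markers, test added niche factors, and passage at least three times. To see whether any supplement hinders your tissue, omit each in turn, then compare both groups in the original and any improved recipe. Rescue suggests different growth requirements, while early exhaustion suggests short-lived progenitors.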